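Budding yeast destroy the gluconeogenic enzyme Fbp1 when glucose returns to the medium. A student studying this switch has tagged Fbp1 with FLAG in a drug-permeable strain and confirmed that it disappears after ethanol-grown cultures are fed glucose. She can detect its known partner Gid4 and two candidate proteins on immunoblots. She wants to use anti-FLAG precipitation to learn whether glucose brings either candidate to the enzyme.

The design follows from what produces a partner band. Its intensity above background is P = k × B × q, where B is the precipitated bait signal, q is the share of bait occupied by that partner, and k covers recovery and detection. The question concerns q, which P/B follows when handling is constant.

Glucose makes B fall. One can compensate by blocking the proteasome, collecting sooner, or collecting more cells. The first option also alters the cell's physiology, so it can change q, and differently for each partner. For example, MG-132 can leave human cells with more HMG CoA reductase and more associated Insig-1, but less associated UBIAD1. Abundant Fbp1 and Gid4 would therefore give no assurance about a candidate. Dosing both cultures is no remedy, because the glucose-dependent rise in q may be the very thing suppressed.

That leaves timing and scale.

1. Follow bait and partners through a glucose time course with no proteasome inhibitor. Select an early point when binding is evident and Fbp1 remains measurable. Partial loss is acceptable.
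2. Harvest glucose-fed and unfed cultures at that point, still without inhibitor. Increase culture volume if the bait is faint.
3. Lyse cold in mild detergent with protease inhibitors, and precipitate. Use glucose-fed lysate for the control IgG.
4. Verify that Gid4 association responds to glucose. Calculate P/B for each candidate from unsaturated bands and compare the cultures.
5. If material allows, add the same two conditions with MG-132, since some partners benefit from it. Make this parallel comparison before rejecting anything tested only with the drug.

The reductase effect is sparsely documented, and its relevance to yeast is unknown, which step 5 addresses. One unproven explanation is that the rescued enzyme makes products that displace its partner, so enzymes under product feedback deserve particular care.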